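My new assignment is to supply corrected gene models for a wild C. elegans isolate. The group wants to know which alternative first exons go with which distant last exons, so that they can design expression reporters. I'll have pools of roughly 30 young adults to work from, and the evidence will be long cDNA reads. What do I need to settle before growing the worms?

The reporters depend on reads that span both ends of a transcript, and those depend on unbroken RNA. A fragment can't connect a first exon to a last one, and it might pass for a shorter isoform. So the extraction comes first.

The handy option would be a hot detergent and proteinase K digest followed by shearing. That degrades C. elegans RNA, and since the yield stays similar, quantifying it would give me no warning.

I'll leave the worms undigested. Each pool goes, in 30 µL of RNAlater, into a 2 mL tube already on dry ice with a 5 mm steel bead. It stays there for 15 minutes and gets 2 minutes on the bench. Next come 600 µL of RLT, 4 minutes of milling at 50 Hz, and a 3-minute spin at 16,873 × g. I'll add an equal volume of 70% ethanol to the supernatant, run an RNeasy Mini column and elute in 30 µL of water. I expect RNA Quality Numbers near 10, and I'll build the gene models only from pools scoring at least 8.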